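Dear colleague,

A biochemist would assume that if a kinase remodels a protein complex, isolating the complex will show it. But Akt binds only a tiny share of its target complexes, and the untouched majority drowns out the change. Isolating Akt with its passengers reveals it.

Neuroscientists have a related problem. Under alternating current, a neuron may fire at two opposite points of each cycle. Averaging those timings cancels them, and a tightly driven cell scores as unresponsive. Both measurements combine things that needed looking at individually.

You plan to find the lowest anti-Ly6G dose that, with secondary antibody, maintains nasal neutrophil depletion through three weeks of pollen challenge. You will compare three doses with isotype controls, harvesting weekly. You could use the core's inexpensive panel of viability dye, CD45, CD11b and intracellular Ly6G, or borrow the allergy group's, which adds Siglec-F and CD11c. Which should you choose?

Your doses would be ranked on a combined score, and such scores mute whatever happens to just one component. Persisting neutrophils would act like the untouched complexes, so a dose that clears one subset could look weak and be rejected. Unlike the spikes, nothing need cancel, and you can't rescue the total mathematically. You need another marker.

Borrow the larger panel. Over weeks, this treatment can suppress nasal Siglec-F+ neutrophils more reliably than Siglec-F− ones. The reason is unknown and other groups' experience is mixed, so see whether it happens in your mice. Keep Siglec-F and CD11c out of any exclusion channel, set the Siglec-F boundary with a fluorescence-minus-one control, and apply your success threshold to each subset at every dose and harvest.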